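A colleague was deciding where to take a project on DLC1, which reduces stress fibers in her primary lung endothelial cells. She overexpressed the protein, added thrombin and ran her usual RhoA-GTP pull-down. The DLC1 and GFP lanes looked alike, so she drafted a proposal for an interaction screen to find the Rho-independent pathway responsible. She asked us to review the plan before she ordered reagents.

The screen should wait, because Rho has not been excluded. Lysis pools Rho from the entire cell. In endothelium, DLC1 can prevent activation at the basal membrane while leaving the total undiminished, so her blot could look the same whether or not DLC1 acts through Rho.

She should watch that membrane by total internal reflection fluorescence (TIRF) microscopy, using dT-2xrGBD, a sensor that moves to endogenous Rho-GTP. She needs cells expressing GFP, GFP-DLC1 or catalytically dead DLC1-R677E. Both controls matter, since the mutant can be dominant negative.

Frames should be taken every 10 seconds, from 3 minutes before thrombin until 12 minutes after. She should then divide each footprint's background-subtracted mean intensity by its prestimulus average and compare groups at 2 minutes across at least three independent experiments. An inert membrane marker will help expose changes caused by contraction.

If only wild-type DLC1 flattens the response, it is inhibiting Rho locally, and the proposal loses its premise. If all three groups rise alike, looking for another pathway becomes more reasonable.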